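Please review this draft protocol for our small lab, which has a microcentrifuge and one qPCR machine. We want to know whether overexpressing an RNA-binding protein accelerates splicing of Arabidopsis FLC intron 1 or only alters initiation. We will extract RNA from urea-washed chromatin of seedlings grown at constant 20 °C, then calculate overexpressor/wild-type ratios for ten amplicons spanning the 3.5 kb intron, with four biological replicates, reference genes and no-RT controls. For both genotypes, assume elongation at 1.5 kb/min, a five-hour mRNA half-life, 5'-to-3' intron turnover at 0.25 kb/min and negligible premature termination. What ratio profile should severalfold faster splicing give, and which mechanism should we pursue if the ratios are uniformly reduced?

We start with each amplicon's abundance, which is the initiation rate multiplied by the lifetime of that piece of RNA. At x kb into the intron, it waits (3.5 − x)/1.5 minutes for polymerase to reach the end, S minutes for splicing, and x/0.25 minutes for degradation to arrive. Assuming the excised intron stays with chromatin, lifetimes run from S + 2.3 minutes at the 5' end to S + 14 at the 3' end.

Lower initiation scales every position equally, whereas faster splicing removes a larger share of the lifetime at the 5' end. If we cut S from 6 to 2 minutes, the ratios rise from about 0.52 to 0.80 along the intron. That tempts us to read a flat reduction as initiation.

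But we have assumed that splicing is already quick, and S is not given. If we instead cut it from 60 to 20 minutes, the ratios run from 0.36 to 0.46. That spread is only about a third of a qPCR cycle, which four replicates could easily miss. Loss of excised intron in the urea wash would flatten the rise further or slightly reverse it. Reference genes and no-RT controls deal with loading and DNA contamination, but cannot resolve this ambiguity.

We can separate the mechanisms through mature mRNA. With negligible premature termination, essentially every initiated transcript becomes mRNA, and with the same five-hour half-life, its steady-state abundance tracks initiation regardless of splicing speed.

Faster splicing should thus give reduced ratios rising toward the 3' end, but there is a real risk that they look uniform, so flatness alone should not choose our mechanism. We should add a spliced FLC exon-junction assay on total RNA from the same seedlings. If mRNA falls as much as the intron, we pursue initiation. If it holds steady, we pursue splicing, and an intermediate fall suggests both.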